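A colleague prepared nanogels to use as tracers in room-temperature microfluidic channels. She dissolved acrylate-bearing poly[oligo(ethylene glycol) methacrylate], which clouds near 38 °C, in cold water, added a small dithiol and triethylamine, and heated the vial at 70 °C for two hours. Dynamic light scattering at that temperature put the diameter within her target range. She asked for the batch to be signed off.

Approval should wait, because this aqueous route can yield correctly sized aggregates that dissolve when cooled. The reagents probably never get inside. She should combine polymer (about 0.5 mg/mL), dithiol (one thiol per acrylate) and catalytic amine in tetrahydrofuran so that they precipitate together. The fresh mixture goes dropwise into three volumes of rapidly stirred deionized water at 70 °C and stays there for two hours, vented in a hood. Accept the batch if cooling swells the particles and reheating shrinks them. Reject it if scattering drops to background.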